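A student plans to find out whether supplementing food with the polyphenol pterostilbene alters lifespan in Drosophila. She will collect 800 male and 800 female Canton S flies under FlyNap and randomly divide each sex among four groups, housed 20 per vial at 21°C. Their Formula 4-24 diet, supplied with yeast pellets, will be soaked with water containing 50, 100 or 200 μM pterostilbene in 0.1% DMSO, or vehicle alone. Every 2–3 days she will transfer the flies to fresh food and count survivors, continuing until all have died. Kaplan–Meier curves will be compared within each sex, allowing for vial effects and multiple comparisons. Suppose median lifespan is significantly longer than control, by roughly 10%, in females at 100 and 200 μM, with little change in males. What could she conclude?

The main thing to weigh is whether the flies eat differently on the supplemented food. If pterostilbene were distasteful, reduced intake could lengthen life, and females generally respond to dietary restriction more strongly than males. A 10% gain would probably need a substantial, sustained fall in intake, particularly of protein. Her effective doses are only about 25–50 mg per litre of soaking water, and the flies also have yeast pellets, their richest protein source, which she is not dosing directly. Strong restriction through aversion therefore seems unlikely. Even if it occurred, it would explain how supplementation lengthened life without undoing the finding that it did.

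The pellets also mean that the ingested dose is uncertain and may differ between the sexes, since egg-laying females eat more and favour yeast. That limits claims about potency or why males responded less, but it would not create a false benefit, provided that every vial gets the same amount of yeast. FlyNap and DMSO are shared by all groups, so neither is a good explanation for the difference.

She could conclude that food prepared with 100 or 200 μM pterostilbene extends median lifespan by roughly 10% in female Canton S flies on this diet at 21°C. With 200 flies in ten vials per group, vial effects accounted for and two doses agreeing, that is a sound result. For males, she should report no clear effect and give the confidence interval, calling the response sex-dependent only if a sex-by-treatment interaction supports it. The experiment does not establish a mechanism or show that ageing itself slowed. Measuring food intake and egg laying would be a sensible follow-up if she wants to make those claims.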